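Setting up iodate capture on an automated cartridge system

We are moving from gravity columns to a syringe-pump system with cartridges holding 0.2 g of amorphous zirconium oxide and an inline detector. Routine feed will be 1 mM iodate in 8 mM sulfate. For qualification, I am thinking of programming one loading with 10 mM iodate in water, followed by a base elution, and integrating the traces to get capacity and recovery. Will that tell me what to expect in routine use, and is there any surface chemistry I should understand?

Qualify the cartridges with your routine feed. They are still small beds of the same oxide, so expect what happens in ordinary columns. Pure 10 mM iodate will suggest a capacity on the order of ten times too high, and roughly 10–20% of it will resist elution. Loads from 1 mM iodate with sulfate usually elute in full.

Program this sequence:

1. Deliver routine feed, at its usual pH, to a new cartridge until the outlet iodate plateaus at the inlet value. Do not swap the sulfate for chloride or nitrate, which compete only weakly.
2. Flush with about 15 mL of deionized water.
3. Deliver 0.1 M NaOH until iodate release is negligible.
4. Wash, deliver 0.1 M HCl until the outlet pH equals the inlet pH, and flush briefly with water. Salt or base alone only partly restores uptake with a feed like yours.
5. Repeat for about four cycles, evaluating the first on its own. It can run low, notably with fresh antimony-doped oxide.

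For each cycle, bound iodate is the amount delivered minus that leaving in steps 1 and 2. Recovery is the amount from step 3 divided by bound iodate. Verify any apparent loss by measuring iodine in the packing.

As for the chemistry, the cause of the residue is unsettled. Concentrated iodate might bond directly to surface sites that sulfate would otherwise block. Alternatively, heavy loading alone might trap it, perhaps as a precipitate. Differences in washing or bed size could play a part too. Running duplicate cartridges on each solution through identical cycles would show whether the pure test misleads you, but it would not identify the cause, since concentration and sulfate change together.

Neither explanation alters the procedure. Set your operating limits from the later cycles with the routine feed.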